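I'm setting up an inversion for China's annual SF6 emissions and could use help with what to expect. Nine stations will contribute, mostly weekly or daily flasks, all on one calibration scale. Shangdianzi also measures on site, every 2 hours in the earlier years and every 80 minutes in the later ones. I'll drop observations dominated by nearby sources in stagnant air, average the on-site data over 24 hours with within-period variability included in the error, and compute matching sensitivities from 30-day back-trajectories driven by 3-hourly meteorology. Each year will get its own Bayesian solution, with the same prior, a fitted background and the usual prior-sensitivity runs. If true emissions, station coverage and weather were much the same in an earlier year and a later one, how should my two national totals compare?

If my two totals disagreed despite unchanged emissions, where would I look? The obvious change is Shangdianzi's sampling, from 12 to 18 measurements a day. Entered individually, those would give the station more weight in later years, and prior-sensitivity runs would not isolate that. But daily averaging leaves one value per day in both periods, and within-day variability reflects the atmosphere, so its standard deviation should barely change. Even if I used a standard error, that component would shrink by only about 18%, with transport error unaffected. Any accompanying improvement in instrument precision should also matter little beside plume variability and transport error.

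Could the averaging itself mislead me? It blurs short plumes and day–night differences, but concentration responds linearly to emissions, and I average the sensitivities to match. I therefore lose some spatial detail without discarding the plumes' contribution. Errors in night-time mixing could bias the total, but with the same window, filtering and similar weather, that bias should be much the same in both years.

The global background also rises, by roughly 0.3 ppt a year, which would matter if I held it fixed. Fitting it separately each year should absorb that rise.

I would expect the two national totals to agree within their posterior uncertainties, with no appreciable step caused by the faster sampling and perhaps slightly tighter bounds later. They could still share a transport or prior bias, so their agreement would not establish absolute accuracy.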